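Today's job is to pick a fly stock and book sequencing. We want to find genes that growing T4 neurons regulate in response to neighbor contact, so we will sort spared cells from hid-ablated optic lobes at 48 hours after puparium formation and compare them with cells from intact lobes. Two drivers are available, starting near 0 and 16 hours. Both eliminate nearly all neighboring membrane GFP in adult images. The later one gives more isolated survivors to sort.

The better yield is tempting, but what will those cells be touching at 48 hours? The later driver will have been active for only 32 hours. Hid buildup, death and clearance can be slow enough to leave roughly half the membrane signal even after two days. I could end up sequencing two groups that both still have neighbors, then wrongly conclude that contact hardly affects transcription.

Matching adult images cannot settle this, and my rough figure has little data behind it. Before booking, I will image both lines and their controls without hid at 36, 48 and 72 hours. For each brain I will divide mean GFP by mean neuropil counterstain, keeping region and depth constant. Loss is one minus the ratio of the ablated average to the same-age control average.

The stock with the greatest loss through 48 hours wins, as long as its layers and input projections look normal. If that means fewer survivors, I will set more crosses. If both leave substantial signal, I cannot call either sample contact-free.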